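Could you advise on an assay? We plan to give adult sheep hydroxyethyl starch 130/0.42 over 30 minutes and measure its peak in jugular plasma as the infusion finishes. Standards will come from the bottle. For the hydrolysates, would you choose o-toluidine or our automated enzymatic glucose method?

Your standard and your sample may contain different forms of the substance, and a selective test overlooks forms outside its range. DNA surveys meet this when contaminant lists built on bacteria fail to flag archaea. Your enzyme overlooks hydroxyethylated glucose, so any enrichment of it would lower your apparent peak.

In pigs, that enrichment, probably due to selective breakdown and clearance, is largely complete after a half-hour infusion. Total glucose gives results about 15–30% higher from then through four hours. For sheep I can only suspect the same. Report o-toluidine, which detects both forms, and run both assays on your first samples and on ice-cold, freshly spiked blank plasma. Agreement only in the spiked plasma would indicate that the polymer has already changed.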